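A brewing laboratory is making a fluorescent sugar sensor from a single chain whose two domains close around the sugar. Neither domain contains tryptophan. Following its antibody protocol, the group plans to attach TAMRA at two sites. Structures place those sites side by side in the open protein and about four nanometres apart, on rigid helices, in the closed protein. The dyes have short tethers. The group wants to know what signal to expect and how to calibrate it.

Start from the light emitted in each state. Two touching TAMRA molecules can form a weakly fluorescent pair. Let each emit B when separate, and let p be the fraction of chains with paired dyes. Neglecting emission from pairs, fluorescence per chain is 2B(1 − p). The fold response is therefore (1 − p_closed)/(1 − p_open).

A second dye becomes a liability when pairing survives binding, as it may on a flexible linker between ligand-bridged domains. There one would start with a single N-terminal dye beside the domain richer in tryptophan. Here, closure holds the sites four nanometres apart, beyond the reach of short tethers. Thus p_closed should approach zero, and the quenching is released by the very event being measured. There are also no tryptophans to arrange.

Go ahead with both labels and expect brightening. Purify the doubly labelled protein, read it with solvent alone and across increasing sugar concentrations, and fit a four-parameter logistic curve. The structures cannot supply p_open, so take the size of the response from the fitted plateaus.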